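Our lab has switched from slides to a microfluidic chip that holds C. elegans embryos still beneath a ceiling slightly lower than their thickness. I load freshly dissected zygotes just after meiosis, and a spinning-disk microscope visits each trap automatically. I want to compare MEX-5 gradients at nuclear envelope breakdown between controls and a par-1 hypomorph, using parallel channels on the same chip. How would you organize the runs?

Load older zygotes. Your ceiling compresses embryos as a coverslip would, and pressure during polarity establishment can make a weak mutant's gradient inconsistent. Controls usually withstand it, so the neighboring channel cannot correct for it.

Prime the chip before dissecting, leaving embryos to polarize in the uterus. Log when each enters its trap, and stage it immediately in brightfield. In both channels, register only positions where the maternal pronucleus had already begun migrating at trapping, including later zygotes that have not passed envelope breakdown. Two stationary pronuclei do not count. Skip younger or uncertain embryos permanently, and reload if necessary.

At breakdown, image the midplane and divide anterior by posterior intensity in fixed windows, after subtracting untagged-embryo background from each. If the youngest qualifying mutants look shifted or noisier, use a later cutoff for both strains and repeat.

Support for this comes from just one par-1 allele on pads, so compare means and variability after early and late trapping. To film establishment itself, use a chamber deeper than the embryo and validate it against late-loaded zygotes.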